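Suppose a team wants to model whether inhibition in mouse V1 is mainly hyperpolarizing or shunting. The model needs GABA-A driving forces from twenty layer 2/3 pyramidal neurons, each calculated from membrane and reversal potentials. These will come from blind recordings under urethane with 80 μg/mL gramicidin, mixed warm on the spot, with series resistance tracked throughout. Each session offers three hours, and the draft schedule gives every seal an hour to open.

What could leave the model short of cells? Three failed seals would fill a session, and most of that waiting is probably useless. Successful patches under these conditions reach roughly 50 MΩ within 10 minutes.

Would slower seals eventually contribute? Experience suggests not, but this is unsettled because they are often dropped or lost first.

How should the team collect its driving forces? It should measure both potentials once resistance is steady under 100 MΩ, and restart with a new pipette whenever a seal remains above that after 10 minutes.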